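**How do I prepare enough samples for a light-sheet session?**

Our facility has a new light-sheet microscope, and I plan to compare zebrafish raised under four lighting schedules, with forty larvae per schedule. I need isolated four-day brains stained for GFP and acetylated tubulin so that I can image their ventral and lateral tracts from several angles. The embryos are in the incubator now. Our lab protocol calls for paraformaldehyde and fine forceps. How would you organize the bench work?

**Accepted answer**

Change your fixative. At around five minutes apiece, dissecting 160 brains would take over thirteen hours, whichever microscope you use. Larvae fixed in trichloroacetic acid (TCA) and briefly treated with collagenase fall apart and release whole brains. Choose now, because TCA precipitates proteins without cross-linking them, and you cannot count on paraformaldehyde-fixed fish digesting similarly.

Keep your four groups separate and treat them identically.

1. Make PBST, which is phosphate-buffered saline (PBS) containing 1% Triton X-100.
2. Anesthetize the larvae and fix them in 2% TCA in PBST, either overnight at 4°C or for several hours at room temperature.
3. Rinse several times with PBST.
4. Rock them in 1 mg/mL collagenase in PBS for 10–20 minutes. Stop with several PBST washes as soon as they start breaking up, and by 20 minutes regardless.
5. Swirl gently in a Petri dish of PBST and pick out the brains. Many will trail a spinal cord.
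6. Block for an hour in PBST with 5% normal goat serum and 2% bovine serum albumin. Skip methanol and proteinase K.
7. Apply anti-GFP and anti-acetylated tubulin, initially at 1:1,000, overnight at 4°C. Wash, then add secondaries at 1:500 for another night at 4°C.
8. Inspect some brains in PBS in a well cut from layered electrical tape, sliding the coverslip to roll them. Then mount as your light-sheet holder requires.

Rehearse on spare fish, since the best collagenase type and temperature are unsettled and yield has not been quantified. Try 10, 15 and 20 minutes at room temperature, count intact brains per starting larva, and shorten the time if they fragment. Stained tracts and commissures should be continuous.

Use the GFP antibody rather than relying on native fluorescence, and expect poor bright-field detail. TCA also damages some antigens, so check any additional antibody against paraformaldehyde-fixed controls.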